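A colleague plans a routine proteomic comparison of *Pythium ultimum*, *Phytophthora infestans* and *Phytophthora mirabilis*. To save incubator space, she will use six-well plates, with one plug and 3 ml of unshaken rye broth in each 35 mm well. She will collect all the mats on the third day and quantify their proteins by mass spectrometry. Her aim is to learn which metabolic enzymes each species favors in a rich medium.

The shared harvest day is the part to change. These wells hold broth about 3 mm deep, so they are effectively small, shallow dishes. At that depth, these species take up around half the free amino acids by 20% coverage and virtually all by 80%, without ceasing to grow. By day three, fast-growing *Py. ultimum* is likely to be the furthest depleted, and her protein ratios would mix species with nutritional history. Changing the readout to proteomics does not remove that problem.

She should pilot each species and aim for mats about 16 mm wide, which is 20% coverage. Timings from larger dishes will need recalibrating. At harvest, she should deproteinize broth from each well with sulfosalicylic acid and compare its free amino acids with unused broth from the same batch on an analyzer. About half should remain in all three species, with 40–70% a reasonable but unproven tolerance.

I recommend proceeding with extra wells, rejecting the overly depleted ones, and pooling accepted mats within each replicate if protein is scarce.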